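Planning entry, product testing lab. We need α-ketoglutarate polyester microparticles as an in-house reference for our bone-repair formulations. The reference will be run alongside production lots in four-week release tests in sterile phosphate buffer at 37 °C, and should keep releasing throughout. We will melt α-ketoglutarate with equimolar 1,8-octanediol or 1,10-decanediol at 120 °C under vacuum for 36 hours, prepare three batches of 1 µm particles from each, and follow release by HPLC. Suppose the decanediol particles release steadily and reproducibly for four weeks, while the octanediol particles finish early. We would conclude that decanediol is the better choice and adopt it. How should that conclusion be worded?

The relevant rates are water entry, ester cleavage and escape of the products. Across a 1 µm particle, water and small molecules should move quickly compared with a four-week test, leaving hydrolysis and the solubility of the fragments to set release. Two extra methylenes make the decanediol polymer more hydrophobic and possibly more crystalline, so slower release is chemically reasonable.

The comparison does not isolate that cause, however. Step-growth chain length is sensitive to stoichiometry, and octanediol is the more volatile diol during 36 hours under vacuum at 120 °C. A 5% imbalance caps the average chain at about forty monomer units even at complete conversion. The two polymers could therefore differ in molecular weight and acid end groups as well as in diol length. That would matter to a claim about mechanism. It does not undermine the selection of a reference, because the laboratory will use the material this same procedure produces, whatever makes it last.

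The remaining concerns are largely answered by the stipulated result. A dominant pool of unreacted α-ketoglutarate would appear as an early burst, and an exhausted reservoir as a plateau, and neither fits steady release through week four. Variation in particle preparation large enough to matter would have shown among the three batches. Enzymes and cells would change the rate in bone, but this reference will serve in sterile phosphate buffer at 37 °C, so the release test directly measures the property required.

Adopt decanediol, with this wording: "Prepared by our procedure, 1,10-decanediol particles released α-ketoglutarate steadily and reproducibly across three batches for four weeks in sterile phosphate buffer at 37 °C, whereas 1,8-octanediol particles finished early. The decanediol formulation is therefore the better reference for this test." I am confident those results would support that conclusion without further work.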